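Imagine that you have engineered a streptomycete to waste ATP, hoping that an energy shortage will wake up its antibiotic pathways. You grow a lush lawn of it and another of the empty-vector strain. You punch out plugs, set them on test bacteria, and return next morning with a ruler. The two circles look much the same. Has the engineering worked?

A quick "no" would mistake an activated control for an inactive construct. Think about life in that lawn. With so many neighbours, food probably disappears early, and the control starts making antibiotics too. You may have given both strains the treatment.

So give them room. Put about a thousand viable spores on each plate, and resist adding more to cover it faster. Use twenty millilitres of R2YE, leaving out the added phosphate. Could you just quieten the control with phosphate? No, because you risk repressing both strains. After three days at twenty-eight degrees, take plugs from comparable patches, and weigh dried mycelium from parallel cellophane plates to account for growth.

Remember also that your ruler reads roughly the logarithm of concentration. At a hundred thousand spores, the circles can match while LC-MS still tells the strains apart.

I should warn you that the evidence is slender, and results differ from lab to lab. Try a thousand, ten thousand and a hundred thousand yourselves, and watch where your control wakes up.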